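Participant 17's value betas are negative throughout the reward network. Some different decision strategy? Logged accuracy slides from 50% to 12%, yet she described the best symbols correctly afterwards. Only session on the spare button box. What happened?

Almost certainly her left and right responses were recorded the wrong way round, because of the spare box. A slide from 50% to 12% is a normal learning curve to 88% turned upside down, and she knew which symbols were best. A different strategy would hardly produce both.

Her correct description also suggests that feedback followed the choices she intended, so the reversal is probably only in the logging or scoring, and the session is recoverable. To confirm and repair it:

1. Plug in the spare box, press each button during the real task, and compare the raw code, the highlighted symbol and the logged choice. Repeat with the usual box, and ask how she held it.

2. Check her payouts. If the supposedly bad choices paid at the good symbol's rate, and her earnings look like a good learner's, only the labels are wrong.

3. Check motor cortex if she used two hands. Logged left presses should activate the right hemisphere, so the opposite pattern confirms the swap independently of your value result.

4. Recode a copy of the log, rebuild everything derived from choice, refit the model and rerun her first level. Do not simply flip the betas, because chosen and unchosen values are not exact opposites. If the betas stay negative, check the contrast signs and how outcomes were assigned to symbols.

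If her payouts instead match the logged choices, the task itself acted on the wrong button, and she may have been selecting symbols she did not want. Check whether she had also misunderstood the response instructions. Unless you can reconstruct what she chose and saw, exclude her for a technical fault.

Document the correction and report the group result with and without her. For future sessions, log the box used and start with a ten-second "press left, press right" check that runs through the same logging code as the task.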